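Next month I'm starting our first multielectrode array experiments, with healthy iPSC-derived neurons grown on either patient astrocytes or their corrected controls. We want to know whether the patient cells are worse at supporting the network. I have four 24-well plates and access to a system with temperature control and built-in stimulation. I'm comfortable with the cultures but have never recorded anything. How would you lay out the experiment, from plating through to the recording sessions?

I'd use one plate as a pilot and three as independent replicates, each with a separate differentiation and both astrocyte genotypes. Start the pilot two or three weeks ahead so you can learn on it.

1. Assign ten wells per plate to patient astrocytes, ten to corrected astrocytes and four to neurons alone. Randomize positions and use one neuron batch per plate.
2. Coat with 0.1% PEI in borate buffer for an hour, rinse four times and dry overnight. Plate with laminin at 10 to 20 µg/mL.
3. Start with about 50,000 neurons and 10,000 to 15,000 astrocytes in a 10 µL drop over the electrodes, without touching them. Let cells attach for an hour, well humidified, then add medium slowly. Match viable astrocyte counts carefully.
4. Change half the medium two or three times weekly, ideally using BrainPhys. Always record about 24 hours after feeding, since fresh medium alters firing.
5. Record twice weekly from day 7 to around day 49. NGN2 neurons often synchronize by weeks three to five, while other protocols take longer. Let plates settle for ten minutes at 37°C, then record for ten. Use 5% CO2 if available, and otherwise keep sessions short and equally timed, because pH drifts.
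6. Keep spike detection fixed at about 5.5 to 6 times the noise standard deviation, counting electrodes with at least five spikes per minute as active. Choose network burst rate as your primary outcome, with firing rate, synchrony and active electrode count as supporting measures.
7. Stimulate only in the final sessions, after spontaneous recording, since it can change the network. Start with the manufacturer's biphasic pulse settings, once every ten seconds.

Analyze by well with plate as a blocking factor, since electrodes aren't independent. Photograph wells weekly and stain sister cultures for cell counts, because clumping or detachment can mimic poor support. If the pilot peels, try adding laminin to the feeds weekly.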